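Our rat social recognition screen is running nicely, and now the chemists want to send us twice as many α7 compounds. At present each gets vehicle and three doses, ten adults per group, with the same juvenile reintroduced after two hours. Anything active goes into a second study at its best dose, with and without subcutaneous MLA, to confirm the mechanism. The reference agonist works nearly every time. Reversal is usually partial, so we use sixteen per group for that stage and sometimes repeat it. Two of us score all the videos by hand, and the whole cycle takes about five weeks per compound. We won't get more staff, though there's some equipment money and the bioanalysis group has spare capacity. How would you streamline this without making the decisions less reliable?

The biggest saving is to stop running MLA reversal on every active. Partial reversal is a small effect to detect, so your largest study gives your least decisive answer. I'd reserve it for the first compound in each series and for candidates you intend to advance.

1. Use bioanalysis before behavior. Measure plasma and brain levels in about three rats per compound at the relevant time, and compare unbound brain concentration with α7 potency. Drop compounds with negligible exposure, but set the cutoff from your past actives, since α7 agonists can work well below their EC50.

2. Support the mechanism routinely with in vitro selectivity, particularly against 5-HT3, and efficacy at a plausible exposure. Anything active at an unexpected exposure still earns a reversal study.

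3. Spend the equipment money on parallel arenas, overhead cameras and automated scoring, such as EthoVision or DeepLabCut with SimBA. Validate on your archived videos, checking that it reproduces your compound decisions. Mark the juveniles to limit identity swaps, and keep scoring a blinded 10 percent by hand.

4. Run two or three compounds against shared vehicle and reference groups, balanced across days, with about 15 on vehicle. Keep ten per dose and all three doses, because inverted U curves are common. Define beforehand what reference response makes a run valid.

5. Confirm hits with a repeat at the best dose, adding a novel juvenile group. This catches both lucky results and compounds that merely reduce investigation.

For the remaining reversal studies, choose the blocker by brain occupancy. MLA enters the brain poorly and may leave most α7 receptors free, so partial or failed reversal doesn't exclude α7. Results with it vary between labs, so check occupancy by ex vivo radioligand binding in about four rats per dose. If it's low, try the brain-penetrant silent agonist NS-6740, which desensitizes α7, and confirm a nearly saturating dose in rats. Fuller block could allow smaller groups. Optimize dose and timing once against the reference agonist, include the blocker alone, and run one adequately powered study with a fixed decision rule.

Before switching, review how often MLA actually changed a decision. If almost never, you can cut it immediately while validating the scoring. If it flagged false leads in a particular series, keep reversal for that series and recheck them under verified blockade.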